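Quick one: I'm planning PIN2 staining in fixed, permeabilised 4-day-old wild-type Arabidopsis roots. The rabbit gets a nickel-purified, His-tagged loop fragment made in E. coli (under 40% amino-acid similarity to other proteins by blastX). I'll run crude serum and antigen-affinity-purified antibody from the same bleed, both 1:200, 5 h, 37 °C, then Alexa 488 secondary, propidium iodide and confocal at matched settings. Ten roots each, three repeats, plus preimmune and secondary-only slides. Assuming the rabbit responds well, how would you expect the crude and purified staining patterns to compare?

I'd expect the same PIN2 pattern with both, probably with a cleaner background from the purified antibody. Look for polar plasma membrane staining in the lateral root cap, epidermis and cortex of the root tip. It should sit at the shootward ends of epidermal and lateral root cap cells and the rootward ends of young cortical cells, switching to shootward in older cortex. The stele and columella should be essentially negative, and the preimmune and secondary-only slides should lack the polar signal.

Both preparations contain the same anti-PIN2 antibodies, since they come from one bleed. PIN2 is abundant and concentrated at narrow cell faces, so a good serum at 1:200 should show it clearly even over some haze. Purification removes unrelated rabbit antibodies that contribute diffuse cytoplasmic or wall staining. It won't necessarily make the signal brighter, because equal dilutions needn't contain equal amounts of specific antibody after column losses and changes in volume.

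The cross-reaction worth thinking about is with other PINs, since antibodies against shared epitopes would survive purification and appear on both sets of slides. That would require a well-conserved stretch that attracts a substantial part of the rabbit's response. Similarity below 40% doesn't exclude a short shared motif, but it makes strong cross-reaction unlikely. The relatives also have distinct distributions, with PIN1 mainly in the stele and PIN3, PIN4 and PIN7 prominent in the stele, columella or around the quiescent centre, so they wouldn't recreate PIN2's opposing polarities in epidermis and cortex. Antibodies against the His tag or E. coli contaminants wouldn't produce that arrangement either.

Go ahead with the comparison as planned. Both should localise PIN2, and the purified antibody will probably give you the crisper images.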